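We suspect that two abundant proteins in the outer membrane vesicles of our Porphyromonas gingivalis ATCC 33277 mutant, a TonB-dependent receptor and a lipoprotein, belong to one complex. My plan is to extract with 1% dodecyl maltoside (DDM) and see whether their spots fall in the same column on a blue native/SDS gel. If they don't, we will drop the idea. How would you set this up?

Most people would add dye to the extract and load it straight away. With these vesicles, that spreads most proteins along the native lane. Your pair could be partners and still give streaks with no recognisable alignment, however abundant they are, so you might abandon a correct idea.

Put in one ultrafiltration wash, which sharpens the separation considerably in this background. As starting conditions, mix 200 µl of chilled extract with 1.8 ml of native sample buffer containing 0.5% DDM. Bring it back to 200 µl in a 100 kDa concentrator at roughly 3,000 × g in the cold. Reassay the protein and check that neither candidate has passed into the filtrate. At the last moment, add 0.5 µl of 5% Coomassie G-250 to each 20 µl.

Run an equal amount of untreated protein alongside, and bear in mind that smaller species could be products of dissociation. A streaked lane is no grounds for dropping your hypothesis. Judge the pairing from resolved spots in the washed sample.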